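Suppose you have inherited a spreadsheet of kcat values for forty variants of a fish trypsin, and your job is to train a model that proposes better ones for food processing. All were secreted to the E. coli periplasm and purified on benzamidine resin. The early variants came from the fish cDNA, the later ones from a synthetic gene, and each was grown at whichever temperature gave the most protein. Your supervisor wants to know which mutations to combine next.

Your model could learn how the proteins were made and call it biochemistry. Codon choice and growth temperature can change one protein's apparent kcat severalfold, even after benzamidine, so every late mutation might look beneficial. Before training, rebuild the variants and parent on one gene. Express them all at one temperature, picked for the parent's specific activity, and measure again. Until then, even a threefold gain cannot be credited to a residue. Evidence across enzymes is thin, so make your parent each way to see how much yours moves.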